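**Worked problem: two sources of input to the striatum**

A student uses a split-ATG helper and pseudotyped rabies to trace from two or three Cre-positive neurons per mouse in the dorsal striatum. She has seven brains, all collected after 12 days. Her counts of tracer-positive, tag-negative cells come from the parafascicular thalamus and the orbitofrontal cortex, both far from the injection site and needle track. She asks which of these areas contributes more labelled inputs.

Sparse tracing needs a correction when it counts cells near the injection. There, TVA made without Cre admits tracer into cells that pass for inputs, and counts from matched no-Cre animals must be subtracted. Both of the student's areas, however, lie well outside that zone, so this background does not enter her comparison.

She should use her counts as they stand. For each mouse, she calculates thalamic cells/(thalamic + cortical cells), then summarises across the seven animals with a confidence interval. A fraction reliably above one half means the thalamic area contributes more labelled inputs.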